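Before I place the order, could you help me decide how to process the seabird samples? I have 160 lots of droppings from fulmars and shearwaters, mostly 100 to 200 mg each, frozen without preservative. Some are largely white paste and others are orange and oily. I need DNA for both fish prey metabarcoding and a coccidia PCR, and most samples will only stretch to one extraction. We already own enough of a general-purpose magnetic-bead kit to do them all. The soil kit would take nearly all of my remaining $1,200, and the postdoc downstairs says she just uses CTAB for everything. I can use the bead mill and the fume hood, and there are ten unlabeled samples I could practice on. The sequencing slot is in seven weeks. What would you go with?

I'd use the magnetic-bead kit you own, with bead beating added, and hold the money until you've piloted it. One extract can serve both assays, provided you crack the oocysts.

1. This week, homogenize and split the ten practice samples, covering both white and oily types and saving some oily material. Spike them with a little fish you wouldn't expect in the diet and, if available, Eimeria oocysts from a poultry vaccine.
2. Beat up to 100 mg in lysis buffer with mixed 0.1 and 0.5 mm zirconia beads for two 1-minute bursts, then digest with proteinase K at 56°C for an hour.
3. Spin hard and take the liquid, avoiding the pellet and oil. Give one half of each pair a chloroform cleanup in the hood before binding, and elute in 50 to 60 µL.
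4. Run both PCRs neat and at 1:10, with BSA at 0.4 µg/µL. Improvement on dilution indicates inhibition.

If the spikes amplify reliably, proceed with the simpler version that works, including a blank per batch. If oily samples stay inhibited, try removing lipids before lysis. In the hood, vortex 100 mg with 1 mL of 2:1 chloroform:methanol in resistant tubes, spin, discard both liquid phases and dry all solids at 40°C. This is unproven on frozen droppings, so check that both spikes amplify at least as early as without it.

If inhibition persists, buy the soil kit by week two. CTAB with chloroform is a good cheap fallback for oily samples, but it's laborious for 160.

Favor the dark material when sampling, because white paste is mostly urate with little DNA, and some will fail with any kit. Freeze leftover lysate as your second chance.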